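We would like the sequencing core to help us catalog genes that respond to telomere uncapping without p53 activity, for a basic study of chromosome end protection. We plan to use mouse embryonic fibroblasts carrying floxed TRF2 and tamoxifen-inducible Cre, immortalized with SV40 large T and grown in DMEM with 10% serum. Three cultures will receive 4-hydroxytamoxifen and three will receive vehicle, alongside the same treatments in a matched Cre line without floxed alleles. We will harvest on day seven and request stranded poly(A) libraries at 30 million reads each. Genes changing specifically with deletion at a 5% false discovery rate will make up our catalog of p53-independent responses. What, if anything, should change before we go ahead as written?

Most of this design holds up. The Cre line without floxed alleles covers tamoxifen and Cre toxicity, provided we test the interaction between genotype and treatment. Three cultures at 30 million reads should find the substantial changes. Poly(A) selection will miss some transcripts, but suits a gene catalog. By day seven we will see consequences of chromosome fusion as well as uncapping itself, which is acceptable if we describe them as downstream responses.

What none of those controls tests is the label "p53-independent." We are relying on large T for that. It binds and inhibits p53, but the protein remains present and is actually stabilized. Immortalization tells us that inhibition is sufficient for growth, but not that it stays complete through days of ATM signaling from uncapped telomeres. If some p53 escapes, its targets could change reproducibly, depend on TRF2 deletion and pass our false discovery threshold. We would then have a convincing catalog with the wrong name.

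Could we just remove known p53 targets afterward? That would miss indirect effects and discard genes that also respond through other pathways. Checking Cdkn1a and Mdm2 first could expose a problem, but a negative result for two genes would not clear the whole transcriptome. Removing p53 is the more direct solution, and costs a few weeks without requiring more libraries.

So we should knock out Trp53 in both lines, using pools to limit clonal effects, and then run the same design. Before sequencing, we should confirm near-complete loss of p53 protein, which large T makes easy to detect in the parental cells, and verify that TRF2 deletion remains efficient.

We can expect much of the response to persist. Residual p53 activity is a plausible risk here, not an established fact, but we can be fairly confident that the knockout is needed to support the catalog's central claim.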